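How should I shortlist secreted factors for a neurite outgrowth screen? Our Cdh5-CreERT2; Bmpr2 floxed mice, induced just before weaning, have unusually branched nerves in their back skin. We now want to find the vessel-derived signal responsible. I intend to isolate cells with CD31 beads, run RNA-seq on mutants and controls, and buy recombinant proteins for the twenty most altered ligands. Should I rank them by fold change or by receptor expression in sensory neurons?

Either ranking could miss the answer, because your beads may discard the responsible cells. Perineurial cells wrap skin nerves and make enough Cdh5 to be targeted by your driver, but they lack CD31. Losing a receptor in them can alter branching. You could therefore get a convincing list of endothelial changes unrelated to your phenotype.

Locate the requirement before ordering proteins. Cross in a sensitive reporter and look for labeled, CD31-negative sheaths around axon bundles. Collect cells by reporter fluorescence, then check Bmpr2 expression and deletion in the Pecam1-negative population carrying Krt19, Slc2a1, Itgb4 and Perp.

If that population loses Bmpr2, knock it out with Krt19-CreERT, which spares skin vessels. Count branch points per labeled nerve in mutants and reporter-carrying controls at the same hair cycle stage, and inspect the follicles, which are also targeted. Extra branching would justify profiling perineurium, including its matrix genes. No change is inconclusive, since recombination is sparse.

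The precedent is limited to one receptor, so vessels remain plausible. Fund the endothelial screen once a driver verified to spare perineurium reproduces your phenotype.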